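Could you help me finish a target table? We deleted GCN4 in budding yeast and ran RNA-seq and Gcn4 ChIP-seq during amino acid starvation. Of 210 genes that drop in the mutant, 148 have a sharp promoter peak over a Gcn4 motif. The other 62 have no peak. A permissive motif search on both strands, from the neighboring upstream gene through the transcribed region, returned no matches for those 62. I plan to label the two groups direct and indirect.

A hasty table would get only the certainty wrong, so put "likely" before both labels. Your division of the genes is sound.

Sorting by peaks goes wrong when a factor-dependent gene has a plausible binding site that ChIP fails to recover. Recovery requires both crosslinking and antibody access, so an occupied motif can give no peak, and for some factors this happens often near transcription start sites. Such a gene has to remain a candidate direct target. Your search, however, covered the promoters and continued past the start sites, and it found no motif at any of the 62 genes. There is no candidate site for ChIP to have overlooked.

Go ahead with the usual analysis:

1. Keep the expression and peak thresholds you originally chose, and state them in the legend along with the starvation conditions.
2. Label the 148 genes likely direct. Each has factor dependence, a recognition sequence and localized binding. Their peaks are sharp and lie in promoters, so the diffuse signal that collects over highly transcribed genes is not a concern.
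3. Label the 62 genes likely indirect, since they respond to the deletion but have neither a peak nor a motif.
4. For each gene, list the fold change and adjusted P value. Where applicable, add the peak summit and the motif's distance from the start site.
5. Give the motif model, score cutoff and search window in the methods, and say that you searched genes whether or not they had peaks.

The word "likely" allows for the ordinary limits of this evidence. Binding beside a responsive gene does not prove that the site causes the response, and a sequence search cannot reveal recruitment through another protein. Neither limit calls for another binding experiment before you submit this table.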